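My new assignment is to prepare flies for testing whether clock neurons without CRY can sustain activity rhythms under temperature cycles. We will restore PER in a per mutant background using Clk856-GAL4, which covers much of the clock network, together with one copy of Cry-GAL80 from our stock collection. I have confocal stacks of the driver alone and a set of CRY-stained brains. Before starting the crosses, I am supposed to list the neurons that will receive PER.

Most people would lay the CRY map over the driver map and delete the overlap. That could leave rescued cells off my list, because containing CRY does not mean making enough GAL80 to restrain this driver. Under DvPdf-GAL4, one Cry-GAL80 copy silences expression in the fifth s-LNv and CRY-positive LNd, while PDF-positive s-LNvs escape despite their CRY. I cannot borrow that list either, since my driver and insertion may behave differently.

I will start by tabulating driver brightness and detectable CRY for each group. Moderately driven cells with CRY get pencilled in as lost, cells without it as retained, and the brightest as possible escapers.

Next I will image the rescue genotype carrying GFP, with GAL80-free siblings as the comparison. I will identify neurons by PDF and CRY staining and examine their projections too. If CRY-positive cells remain green, I will try a second GAL80 copy, or Pdf-GAL80 for PDF neurons, and reimage.

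I can credit a restored rhythm to CRY-negative neurons only after checking that the others lack rescue.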